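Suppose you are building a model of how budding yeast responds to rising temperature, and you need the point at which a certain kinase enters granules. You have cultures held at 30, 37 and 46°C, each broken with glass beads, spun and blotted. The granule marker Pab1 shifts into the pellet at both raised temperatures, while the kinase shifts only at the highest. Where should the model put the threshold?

You cannot place it yet. Mild-heat associations can fall apart during lysis even while Pab1 pellets, so your apparent threshold may mark stability rather than recruitment. Repeat the experiment, splitting every culture when heating ends. Process half natively. Give the rest 1% formaldehyde for an hour on ice, then 0.1 M glycine, before lysis. If the kinase's fixed pellet-to-supernatant ratio at 37°C exceeds the fixed 30°C ratio, and cytosolic Pyk1 stays soluble, recruitment has probably already begun. Evidence for this rescue is limited, so count foci too before setting your threshold.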